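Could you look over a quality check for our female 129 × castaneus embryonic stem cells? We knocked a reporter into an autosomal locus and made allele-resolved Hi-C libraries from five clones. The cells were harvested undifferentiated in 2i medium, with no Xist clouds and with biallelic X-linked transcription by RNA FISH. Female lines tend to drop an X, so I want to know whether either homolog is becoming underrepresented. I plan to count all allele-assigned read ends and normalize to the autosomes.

Hi-C coverage can overstate an inactive X because that chromosome yields an excess of cis pairs, plausibly through its distinctive folding. When the same homolog is silent throughout a line, this mimics a gain, and the ratio should be taken from pairs joining different chromosomes. Your cells lack Xist clouds and transcribe both Xs, so there is no inactive X to overcount. Go ahead with all read ends.

Remove duplicates, require mapping quality of 30 or more at both ends, and tally the 129 and castaneus ends on each chromosome. Set aside autosomes with obviously skewed ratios, since stem cell cultures often acquire trisomies. For each clone, divide the X's 129/castaneus ratio by the ratio of summed 129 to summed castaneus counts on the remaining autosomes.

A value within the normalized autosomal spread supports balance. A clearly low one suggests loss of the 129 X or gain of the other, and a high one suggests the reverse. Chromosome spreads will give absolute numbers and reveal whether both homologs are being lost equally often.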